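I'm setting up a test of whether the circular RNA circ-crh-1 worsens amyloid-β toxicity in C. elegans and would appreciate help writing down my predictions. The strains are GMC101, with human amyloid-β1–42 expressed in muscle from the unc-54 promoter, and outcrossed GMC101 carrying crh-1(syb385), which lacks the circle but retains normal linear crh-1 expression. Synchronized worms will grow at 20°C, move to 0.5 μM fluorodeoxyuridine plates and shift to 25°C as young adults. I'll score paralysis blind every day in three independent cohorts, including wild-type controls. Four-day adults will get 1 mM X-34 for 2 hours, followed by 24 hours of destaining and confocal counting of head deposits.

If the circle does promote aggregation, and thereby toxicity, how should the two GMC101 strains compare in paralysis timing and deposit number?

Protection could arise trivially if the mutation lowered expression of the amyloid-β transgene. A reduction of a few tens of percent might matter, since aggregation depends steeply on concentration. However, linear crh-1 expression is normal, the strain is outcrossed, and nothing given links the circle to the unc-54 promoter. Such a reduction is therefore unlikely, and measuring transgene RNA at the temperature shift would be a sufficient check.

Timing deserves more attention. GMC101 typically becomes paralysed over roughly one to three days at 25°C, so daily scoring gives only a few informative points. A delay of half a day should still appear as a difference in the fraction paralysed, although both curves may later reach the same ceiling. Staining four-day adults and destaining for another day puts imaging after most paralysis has occurred. Deposits persist and can still differ then, but only living, intact animals should be counted. Losing the worst-affected controls would tend to narrow the difference rather than reverse it.

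The fluorodeoxyuridine concentration is also low, at 0.5 μM against the usual tens of micromolar or more, so complete suppression of progeny should not be assumed. Offspring need roughly two to three days to mature at 25°C and could enter the later counts. Both strains receive the same dose, and if larvae appear, transferring the adults daily and censoring those with internal hatching will preserve the comparison.

If the circle promotes aggregation and thereby toxicity, GMC101 carrying crh-1(syb385) should become paralysed later and have fewer X-34-positive head deposits than ordinary GMC101. The paralysis difference should be clearest in the first few days after the shift. Protection will probably be partial because amyloid-β is still produced, while wild-type worms should remain mobile and show essentially no deposits.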